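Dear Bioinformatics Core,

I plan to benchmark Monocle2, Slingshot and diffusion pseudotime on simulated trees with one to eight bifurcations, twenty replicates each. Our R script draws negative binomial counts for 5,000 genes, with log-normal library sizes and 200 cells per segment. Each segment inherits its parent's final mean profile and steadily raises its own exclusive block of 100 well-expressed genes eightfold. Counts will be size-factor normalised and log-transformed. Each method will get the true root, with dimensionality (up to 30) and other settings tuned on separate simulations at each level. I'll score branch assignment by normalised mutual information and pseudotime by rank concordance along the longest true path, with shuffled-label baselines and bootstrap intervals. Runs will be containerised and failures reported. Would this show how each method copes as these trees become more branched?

The scores will reflect whatever structure separates your cells, so I first checked whether anything besides the intended tree could supply that structure or conceal it. Eight bifurcations give seventeen segments, requiring 1,700 exclusive genes, which fits within your 5,000. Each segment adds a new direction in expression space, so sister branches cannot converge or fold onto their ancestors. Forcing this geometry into two dimensions could create apparent failures, but tuning up to thirty leaves room for all seventeen directions.

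Library size could masquerade as progression, since deeper cells accumulate more raised genes. However, size-factor normalisation removes most of the random depth variation. Any remaining compositional shift follows true position in the tree and should not invent branches. It may compress later steps somewhat, but an eightfold rise across 100 well-expressed genes should remain clear, and rank concordance tolerates uneven spacing. Cells immediately after a split will be ambiguous, though every method faces that same ambiguity.

I also considered what a method that recovered no branching would score. It could order cells well along the longest path simply by tracking distance from the root, but your separate branch score would expose its failure to distinguish sisters. Normalised mutual information can rise by chance as labels multiply, and the shuffled baselines show that floor at each level. Reporting failed runs also keeps a fragile method from looking good on its survivors alone.

Finally, cell number grows from 600 to 3,400 alongside branching. That would matter for a claim about topology in isolation, but you are asking about these particular trees, and fixing the total would instead thin out each segment.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, and that the results will show how each method, tuned and given the true root, copes as this family of trees becomes more branched.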